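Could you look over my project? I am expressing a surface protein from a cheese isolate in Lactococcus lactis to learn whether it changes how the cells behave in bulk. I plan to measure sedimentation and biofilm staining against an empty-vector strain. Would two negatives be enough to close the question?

No. Two adhesins escape both tests in a Photobacterium damselae strain yet make its pellets disperse more slowly, so your protein deserves a check. Centrifuge expressing and control cultures at equal volume and density, roll the intact pellets under their supernatant, and follow supernatant OD600 for two hours. If the control does not disperse gradually, try other spins and sampling times. Finally, resuspend everything and confirm that the totals agree. Call consistently slower release resistance to dispersal, as it does not demonstrate tighter binding between cells. Add this comparison before closing the project.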